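We refrigerate cattle blood to keep its white cells fit for testing. But neutrophils begin programmed death within hours, even in the cold. Process one group at noon and another at night, and you can create a difference in viability that the animals never had.

Now take a bottle of culture medium. Add keto isoleucine, and riboflavin can dwindle with no cells present, by a mechanism nobody has established. Calculate uptake from the recipe, and you overestimate it. Tube and bottle both have a history of their own, which we mistake for biology.

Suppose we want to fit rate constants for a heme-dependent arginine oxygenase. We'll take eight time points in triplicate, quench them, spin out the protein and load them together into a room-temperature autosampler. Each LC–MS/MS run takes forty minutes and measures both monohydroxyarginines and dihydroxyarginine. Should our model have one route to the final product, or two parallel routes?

Notice that the last vial waits about fifteen hours. Like the blood, our samples have unequal delays, and like the medium, they can change with nothing alive in them. Here is the part you couldn't guess: dihydroxyarginine can revert to monohydroxyarginine without enzyme. That probably supplies Nω-hydroxyarginine, so a two-route model might win by fitting decay.

How much decays overnight? You have to measure it. Before choosing a model, inject promptly at a constant delay, then reinject after hours, a day and a week with an internal standard. See which isomer grows. Using calibrated responses, fit a first-order decay constant, k, and find f, the isomer gained per dihydroxyarginine lost. Multiply f by k and by the area under the dihydroxyarginine curve, covering incubation and handling. Consider a second route only if the fresh samples clearly exceed that estimate.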